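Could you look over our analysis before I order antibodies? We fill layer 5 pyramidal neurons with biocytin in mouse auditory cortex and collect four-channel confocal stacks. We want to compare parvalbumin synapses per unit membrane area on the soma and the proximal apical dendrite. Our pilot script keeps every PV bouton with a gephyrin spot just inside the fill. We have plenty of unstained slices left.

What catches my eye is that gephyrin decides what counts on both sides of your comparison. It is undetectable at approximately a fifth to a third of PV synapses on somata, compared with around a tenth on dendrites. Expect a soma/dendrite ratio about 10–25% too low, and a sample favoring large boutons. Here is what I would do.

1. Change the stain, which matters most. Use your four channels for biocytin, PV, synapsin and GABA-A receptor α1. Simply counting touches would admit boutons that synapse on neighbors.

2. Rewrite the rule. Accept a PV bouton that touches the fill, contains synapsin and faces an α1 punctum on that cell's surface in 3D. Begin with a maximum edge-to-edge gap of 0.15 µm. If you add gephyrin later, never let its absence disqualify a contact.

3. Choose size and intensity cutoffs relative to background, then confirm that your conclusion holds with looser and stricter settings.

4. Shift the α1 channel and rescore to estimate accidental appositions in each compartment.

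5. Measure false negatives on the soma and apical dendrite separately. Identify a subset of synapses without using α1, ideally by correlative electron microscopy, and find the fraction your rule detects.

6. For each compartment, subtract false positives, divide by its detection rate, and then divide by membrane area.

7. Report total and receptor-confirmed contacts for every cell and compartment. If they support different conclusions, marker coverage may be responsible.

Please don't substitute my round figures for step 5. They rest on few mice, gephyrin coverage varies between cells, and auditory cortex needs its own check. The completeness of α1 has not been established either, so that step also validates it on your confocal. Consider γ2 if subunit composition varies among your cells.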